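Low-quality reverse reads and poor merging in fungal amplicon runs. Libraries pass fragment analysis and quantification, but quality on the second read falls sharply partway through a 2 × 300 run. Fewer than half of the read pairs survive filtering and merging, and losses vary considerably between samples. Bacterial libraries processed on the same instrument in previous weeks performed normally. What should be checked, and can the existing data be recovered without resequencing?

The data are probably recoverable, since forward reads alone usually support a sound fungal community analysis. Assuming these are ITS amplicons, there are three main suspects.

The likeliest is variable amplicon length combined with settings inherited from 16S. Short inserts read through into adapter and then lose quality, while long ones cannot overlap once their tails are cut. Communities differ in their mix of lengths, which would explain the uneven losses. Search the raw reads for the opposite primer's reverse complement, and see where reads disappear. Losses at filtering suggest bad tails, whereas losses at merging suggest insufficient overlap.

Next is low base diversity or overloading. Compare cluster density, percentage passing filter and PhiX error rate with the bacterial runs. High density with a low pass rate supports this. For future MiSeq v3 runs, aim for roughly 700 to 900 thousand clusters per square millimetre with 15 to 20% PhiX. Check for primer dimers too, as small amounts cluster preferentially, and remove them with a 0.8× bead cleanup.

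Finally, a reagent or instrument fault is possible despite the earlier good runs. If loading was normal but PhiX and all samples deteriorate at the same cycle, send the run files to Illumina and ask about a replacement kit.

To rescue the data, remove primers and read-through with cutadapt before filtering. In DADA2, avoid fixed-length truncation and try maxEE of 2 forward and 5 reverse, truncQ of 2 and a minimum length of 50. If too many still fail, trim the reverse tails at about Q20 first. Test this on a few good and bad samples alongside a forward-only analysis.

If merging still loses particular taxa, use forward reads for every sample, accepting somewhat poorer species resolution. Resequence only if those are also poor or too few, or you need the full amplicon for identification.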